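Fresh medium alone reduces the extra histone methylation in Chlamydia-infected cells, possibly by resupplying the enzymes that erase it. A solvent control given in fresh medium has therefore already lost some of the signal that a test compound was meant to lower.

Likewise, PIR3.5, the "inactive" partner of the kinase inhibitor IPA-3, kills more cells than the inhibitor in certain leukaemia cultures, for unknown reasons. Counting that death as background would erase the inhibitor's effect. In each case the control moves the readout in the treatment's direction.

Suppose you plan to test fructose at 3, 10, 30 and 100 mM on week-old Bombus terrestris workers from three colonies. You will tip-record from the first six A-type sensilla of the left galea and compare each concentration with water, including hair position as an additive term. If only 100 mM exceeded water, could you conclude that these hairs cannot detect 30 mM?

That inference rests on a single baseline being idle, and an active baseline makes real effects look absent. Like the fresh medium and PIR3.5, water acts by itself, exciting hairs 4–6 more than hairs 1–3. Nonstimulating sugars shut this firing down above about 10 mM. If fructose does so too, lost water spikes could cancel gained sugar spikes, and you would call a detectable concentration undetectable.

The position term cannot absorb a background that changes with concentration, and sorting cannot separate water spikes from the main sugar neuron's. Nor is an untouched control available, since tip recording requires contact. Choose quieter hairs instead:

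1. Confirm the water pattern in a pilot, before examining sugar responses.
2. Use hairs 1–3, counted from the tip, in every bee. Exclude existing recordings of hairs 4–6.
3. Present water and then fructose, at least three minutes apart.
4. Report the lowest concentration significantly above water after multiplicity correction, and the next lower step.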